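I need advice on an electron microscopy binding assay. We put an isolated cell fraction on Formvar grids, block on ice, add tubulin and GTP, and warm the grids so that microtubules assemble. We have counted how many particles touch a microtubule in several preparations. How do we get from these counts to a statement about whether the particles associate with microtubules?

Treat those counts as possibly inflated, and repeat the assay with an extra block at the assembly temperature. After blocking on ice alone, the warmed film itself can retain microtubules, which then lie against particles by accident.

Keep your cold blocking, rinse, and then float each grid for 15 minutes at 37°C on 10% goat serum containing protease inhibitors at 1:100. Rinse briefly before adding tubulin. Warm buffer is no substitute, because it has no protein to cover any sites that warming uncovers.

Nobody has established how large the bias is, so measure it on grids without your fraction. Leave some unblocked to confirm assembly, block some only on ice, and block the rest at both temperatures. Compare microtubules per random field, extending the warm step until the last group is nearly bare.

Some background will persist, so run similarly sized latex beads through the same blocks. You can argue for association if your particles are contacted clearly more often than the beads. Whether they catch microtubules or nucleate them will remain open.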